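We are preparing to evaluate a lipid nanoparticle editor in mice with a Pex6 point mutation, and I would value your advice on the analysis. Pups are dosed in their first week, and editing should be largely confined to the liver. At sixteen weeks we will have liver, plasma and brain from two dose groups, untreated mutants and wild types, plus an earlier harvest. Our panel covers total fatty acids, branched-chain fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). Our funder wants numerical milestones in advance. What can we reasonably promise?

Do not promise a fall in C26:0-LPC. Forecast roughly zero reduction in plasma and in the liver itself, even with good editing. A milestone requiring every lipid to normalize could fail an effective treatment.

Begin by defining what each assay sees. Total fatty acid analysis adds free chains to those released by hydrolysis. C26:0-LPC is one small part of that sum, governed also by phospholipid synthesis, acyl remodeling, lysophospholipases, biliary clearance and perhaps supply from unedited tissues. Nobody knows which keeps it high.

Next, write your other forecasts according to where each pool originates.

- Phytanic and pristanic acids are dietary, so they should normalize in liver and plasma and may decline in brain.
- C27 bile acid intermediates are made in the liver and should normalize there. Mature bile acids may be uninformative.
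- Very-long-chain fatty acids are mostly made within the body. Their totals should approach wild type in liver and stay unchanged in brain.
- Plasma total C26:1 should drop substantially, but plasma total C26:0 only slightly.

Attach the milestones to the strongly responsive markers, and aliquot tissue so that every LPC value has matching fatty acid and bile acid values from the same mouse.

For each marker that distinguishes your age-matched controls, calculate fractional rescue as (untreated − treated) / (untreated − wild type). Bootstrap animals within groups for a confidence interval. Expect nearly one for liver total C26:0 and about zero for liver C26:0-LPC. Then compare doses and harvests, since a lagging marker should improve with dose or time, whereas an unresponsive one stays flat.

Finally, read a flat LPC result alongside editing, the peroxisomal membrane protein ABCD3, histology and the responsive lipids. Suspect inadequate correction if those are also poor.

Tell your funder that these forecasts are borrowed from short-term Pex1 mouse evidence and need confirming in your animals. They do not show that persistent C26:0-LPC is harmless or permanent.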